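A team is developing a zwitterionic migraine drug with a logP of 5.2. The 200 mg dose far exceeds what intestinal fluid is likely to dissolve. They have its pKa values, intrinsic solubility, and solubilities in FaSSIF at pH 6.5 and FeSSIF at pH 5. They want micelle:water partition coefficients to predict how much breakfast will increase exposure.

**1. Why might these measurements mislead?**

Both media lack fatty acids. Oleic acid can roughly halve a lipophilic zwitterion's fasted solubility and move fed solubility either way, depending on pH. Standard coefficients can therefore overpredict fasted exposure and understate breakfast's effect. Evidence comes from one compound, so the team must measure the direction.

**2. What should they measure and fit?**

They should test both media with and without oleic acid and cholesterol, adding 0.53 and 0.027 mg/mL respectively for fasted medium (pH 6.5), and 6.5 and 0.72 mg/mL for fed (pH 5, 6.5 and 7). Starting with fasted pH 6.5 and fed pH 5, they fit the standard and supplemented pairs separately:

S = S0(1 + Kn·B/55.6) + Si(1 + Ki·B/55.6)

S0 and Si are neutral and ionized aqueous solubilities, Kn and Ki their coefficients, and B is bile salt molarity.

**3. Would matching fed exposure validate the coefficients?**

No, because permeability-limited fed absorption can hide wrong coefficients. They should simulate both states with each set, provisionally prefer the supplemented one, and check fasted clinical exposure.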